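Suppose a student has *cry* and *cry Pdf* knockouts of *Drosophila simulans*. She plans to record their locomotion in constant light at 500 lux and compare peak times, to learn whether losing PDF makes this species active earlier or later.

In *D. melanogaster* lacking CRY and PDF, brighter constant light can turn an apparent delay into an advance, while *cry* controls barely move.

**Would steady controls validate her result?** No. Her double mutants could still depend on intensity, which needs checking in this species.

**How should she check?** She should record background-matched genotypes together at measured 30 and 1,000 lux, comparing circular means of day-two fitted peaks wherever these cluster.

**What should she report?** If the difference holds, she gives its direction for that range. If it changes, she adds intermediate intensities and reports each.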